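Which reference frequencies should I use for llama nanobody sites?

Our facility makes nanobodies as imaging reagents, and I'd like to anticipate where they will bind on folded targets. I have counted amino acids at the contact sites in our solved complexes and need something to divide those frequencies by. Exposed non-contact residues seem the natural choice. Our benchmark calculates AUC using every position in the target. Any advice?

Divide by the frequencies among all non-contact residues, core included. Your benchmark rewards separating outside from inside, and that compositional difference gives the table much of its power. An exposed-only reference loses it, and bolting on accessibility won't make up the whole loss.

With pseudocounts, take log(contact frequency/reference frequency) per amino acid. Around each position, total these values out to a Cα distance of about 22 Å, using weights of 1 − 0.8d/22 for distance d. The size of the benefit for nanobodies is uncertain, so check both references on the same held-out families.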